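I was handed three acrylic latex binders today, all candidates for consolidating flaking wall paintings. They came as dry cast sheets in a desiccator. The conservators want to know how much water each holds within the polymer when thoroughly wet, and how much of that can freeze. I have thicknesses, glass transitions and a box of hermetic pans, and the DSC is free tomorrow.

Tomorrow is tempting, but these sheets are dry throughout. If I add a drop in the pan, I can't count on a few thermal cycles to carry it inside. Bound water could come out a sixth to a half too low, and I might wrongly conclude that none of it freezes.

So I'll weigh pieces of matching thickness and annealing history, submerge them in deionized water today, and book next week instead. Seven days is supported for only a narrow set of acrylics, so I'll weigh companions daily. If they're still gaining, I'll label my results as seven-day values.

Then I'll weigh and seal the wet pieces, run heat, cool and heat at 5 °C/min between −60 and 60 °C, and integrate the following cooling scan, because melting merges the peaks. Peak heat divided by crystallization enthalpy, whose value I must record, gives free water near −20 °C and freezing bound water near −45 °C. Total bound water per gram is (wet mass − dry mass − free water)/dry mass.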